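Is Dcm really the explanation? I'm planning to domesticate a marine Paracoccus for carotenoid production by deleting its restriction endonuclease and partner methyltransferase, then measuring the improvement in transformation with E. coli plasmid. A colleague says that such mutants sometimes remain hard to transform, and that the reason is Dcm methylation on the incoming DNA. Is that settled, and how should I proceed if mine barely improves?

Dcm is only a possibility. In Pectobacterium carotovorum RC5297, losing the methyltransferase releases a methylation-dependent nuclease, but even there Dcm has not been shown to be the responsible mark.

Check whether your deletion swaps barriers by transforming the mutant with equal quantities of plasmid from itself, wild type and E. coli. If its own clearly outdoes wild-type plasmid, suspect methylation-dependent restriction. If only E. coli plasmid struggles, also consider another restriction–modification system. For either pattern, try restoring the methyltransferase, with an empty-vector control. Measure the original barrier by deleting only the endonuclease.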